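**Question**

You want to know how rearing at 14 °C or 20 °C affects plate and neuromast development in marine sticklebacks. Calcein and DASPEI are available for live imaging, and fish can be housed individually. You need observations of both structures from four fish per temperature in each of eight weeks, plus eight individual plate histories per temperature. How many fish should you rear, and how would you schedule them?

**Model answer**

The total depends on whether an animal can be measured again without its earlier measurements affecting the result. If it can't, reuse saves animals but distorts the later time points.

Sixteen fish would suffice if both dyes were repeatable. Weekly calcein is, but repeated DASPEI reportedly makes neuromast labelling unreliable, for no known reason. Undercounts could then be mistaken for slow development at either temperature.

Rear 80 fish, plus spares. At each temperature, eight receive only calcein, weekly. Another 32 are sampled four at a time, given calcein and then, one or two days later, 0.025% DASPEI for 15 minutes, and retired after imaging. Because findings differ between labs, check the restriction by restaining spares throughout the eight weeks and comparing them with stage-matched siblings on their first exposure.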